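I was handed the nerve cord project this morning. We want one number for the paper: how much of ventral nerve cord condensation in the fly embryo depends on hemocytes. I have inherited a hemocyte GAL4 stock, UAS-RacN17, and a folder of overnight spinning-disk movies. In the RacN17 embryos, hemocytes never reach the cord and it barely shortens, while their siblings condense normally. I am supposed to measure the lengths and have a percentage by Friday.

Where did those hemocytes go? They are alive in the head, still depositing collagen IV. Such embryos herniate their guts, deform their cords and condense less than embryos with no hemocytes, so my percentage would include added damage and come out too high. The evidence is too thin to supply a correction.

I need embryos without the cells. I will use a serpent allele that prevents hemocyte formation, with a GAL4-independent cord marker and a marked homolog for recognizing siblings. I will stain a parallel collection at stages 13–14 and again later, counting cells everywhere, especially in the head. If I can, I will also check for anterior collagen buildup.

From stage 15, I will track the tail and cord length every few minutes for twelve hours, comparing the fast and slow phases at matched ages. Embryos with hernias or damaged cords get counted and analyzed separately.

With S = (initial length − final length)/initial length, my number is 1 − S(serpent)/S(siblings). It covers everything hemocytes do, including corpse clearance. Friday will have to slip.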